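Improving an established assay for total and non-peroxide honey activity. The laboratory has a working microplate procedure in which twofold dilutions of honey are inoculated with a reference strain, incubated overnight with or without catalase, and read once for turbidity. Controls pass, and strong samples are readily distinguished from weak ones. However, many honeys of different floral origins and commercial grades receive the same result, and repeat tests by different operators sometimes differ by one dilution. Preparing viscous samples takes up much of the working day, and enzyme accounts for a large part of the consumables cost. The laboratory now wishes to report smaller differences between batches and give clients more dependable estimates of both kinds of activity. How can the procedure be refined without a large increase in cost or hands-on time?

I would replace the twofold series with closer steps and fit a dose-response curve, since twofold spacing explains both the tied results and the one-dilution disagreements.

1. Weigh each honey once into a 50% w/v stock, dissolve on a roller at room temperature, and split it between both arms. This avoids pipetting neat honey. Use it promptly, because dilution starts peroxide production.
2. Run eight to ten concentrations about 1.2-fold apart around the expected endpoint, prepared in a deep-well block with a multichannel pipette.
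3. Read at time zero and at a fixed endpoint, subtracting the first reading to correct for colour. Report the fitted IC50 with a confidence interval alongside the MIC.
4. Titrate catalase against your strongest peroxide producer, then use the lowest fully effective dose plus a small margin. Confirm that peroxide is absent with test strips. Catalase may also weaken methylglyoxal (MGO), overstating manuka's peroxide share, so check your dose on sugar syrup with matched MGO, with and without enzyme. Report any shift as uncertainty in that share.
5. Standardise the inoculum at about 5 × 10^5 CFU/mL, and fill the outer wells with water to limit evaporation.
6. Include frozen aliquots of a peroxide honey and a manuka in every run to track drift.

If the reader is free, 24-hour growth curves add sensitivity for little labour, especially for manuka, which mainly lengthens lag below its MIC. Before reporting finer differences, have two operators test six honeys on three days to establish the smallest difference you can defend.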